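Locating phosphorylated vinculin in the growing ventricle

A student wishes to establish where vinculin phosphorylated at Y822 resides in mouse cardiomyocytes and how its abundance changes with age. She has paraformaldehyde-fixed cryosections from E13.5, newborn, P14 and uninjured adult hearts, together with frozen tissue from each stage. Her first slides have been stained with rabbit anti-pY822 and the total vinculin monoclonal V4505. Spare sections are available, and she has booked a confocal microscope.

The customary analysis draws a mask around total protein and accepts only the phospho-signal inside it. Here that would discard most of the real signal. In developing mouse heart, pY822 appears mainly as cytoplasmic puncta that neither V4505 nor V9131 labels, although both stain adhesions. An altered conformation may hide their epitopes, but this is unproven, and the poor overlap is a qualitative observation. The phospho-signal must be located and validated independently.

1. Stain spare sections for pY822 with alpha-actinin to identify cardiomyocytes and N-cadherin to identify junctions. Draw all masks from these two markers. This choice has the greatest effect on the result.

2. Image whole cells, including their interiors, at high magnification. Use single confocal planes or very thin projections, with constant settings. Present separate channels, a merge, and insets spanning cytoplasm and border.

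3. Test specificity by removing the epitope. Authentic puncta disappear in newborn Y822F hearts, where the site cannot be phosphorylated. If these are unavailable, phosphatase treatment and a second phospho-antibody are useful but weaker checks.

4. Set thresholds from the negative controls, subtract background, and measure mean pY822 intensity over the entire cardiomyocyte area. Expect strong signal at E13.5, abundant signal at birth, and little at P14 or in the adult.

5. Divide mean junctional intensity by mean cytoplasmic intensity, and summarize by heart. A value above one indicates junctional enrichment, and a value below one favors the cytoplasm. Do not interpret pixelwise pY822/V4505 ratios as the fraction phosphorylated, because the antibodies report different pools.

6. Run denaturing immunoblots of the frozen tissue. The phospho-band divided by the total band should fall with age, in step with the staining.

These expectations apply to normal development. Junctional pY822 can appear in adult rat infarct border zones and in neonatal hearts with increased non-muscle myosin contractility. With other antibodies or fixatives, test afresh whether the total stain detects the modified pool.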